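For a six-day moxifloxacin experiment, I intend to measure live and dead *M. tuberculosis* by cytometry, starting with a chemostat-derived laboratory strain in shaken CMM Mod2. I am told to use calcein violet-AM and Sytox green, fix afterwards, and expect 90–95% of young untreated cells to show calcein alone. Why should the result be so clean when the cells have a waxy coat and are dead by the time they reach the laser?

Start with what creates each signal. Esterases turn calcein-AM into a fluorescent product trapped inside the cell, whereas Sytox gets in only through a compromised membrane. An active, intact cell is therefore calcein-only at the time of staining, which comes before the fixative kills it. Young H37Rv under your conditions does read 90–95% that way. The likely explanation is that loading is easy and both stains survive fixation, but the gating works regardless.

Each boundary follows from a known population. Unstained cells show background and so supply the calcein threshold. Stained young untreated cells show how much Sytox signal belongs in the live gate, and stained heat-killed cells mark the dead gate. Mixing young and killed cells equally should give (0.9 + 0)/2, or about half, live.

After roughly four days, more cells carry both signals and the calcein-only share shrinks. A treated sample then reflects age as well as drug, and its calcein signal doesn't establish culturability.

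So troubleshoot any young reading far below 90% before adding moxifloxacin, and pair every harvest with an equally old untreated culture and colony counts.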